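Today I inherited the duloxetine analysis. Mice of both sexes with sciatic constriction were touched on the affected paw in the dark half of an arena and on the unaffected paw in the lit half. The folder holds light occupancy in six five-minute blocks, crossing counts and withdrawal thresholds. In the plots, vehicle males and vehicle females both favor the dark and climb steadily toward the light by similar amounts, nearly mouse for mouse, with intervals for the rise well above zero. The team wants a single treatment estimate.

A rushed answer based on whole-session occupancy would confuse each mouse's initial taste for the light with what it learned during stimulation. I will therefore work from change over the session.

Is a single estimate reasonable? It would be misleading if the controls of one sex had failed to develop avoidance, as females sometimes may under a protocol that suits males. Half the animals would then offer nothing for duloxetine to reduce, and I would have to call their result inconclusive. But the plots in this folder settle that. Both vehicle groups learned, and to a similar degree. I can pool as requested, with no new pilot or change of protocol.

First I will express the six blocks as percentages and draw the treated animals' individual traces next to the controls. Each mouse then gets one score, block six minus block one.

Next I will fit the usual mixed model to the block percentages, with repeated measurements within mouse and terms for treatment, sex, block and their interactions. Because the assay works in both sexes, any clear difference in their drug responses would be interpretable, and I would report it alongside the average.

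The headline number will be the mean duloxetine score minus the mean vehicle score across both sexes, with its 95% confidence interval. A value below zero means less avoidance. I will rely on that direct contrast, since a significant rise in one arm and a nonsignificant rise in the other would not show that the arms differ.

Last come the routine supporting measures. Fewer crossings could indicate sedation, although crossings also tend to follow light occupancy. Higher withdrawal thresholds would mean that sensory analgesia could account for some of the change. Then I will send the team their pooled estimate, with individual points marked by sex.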